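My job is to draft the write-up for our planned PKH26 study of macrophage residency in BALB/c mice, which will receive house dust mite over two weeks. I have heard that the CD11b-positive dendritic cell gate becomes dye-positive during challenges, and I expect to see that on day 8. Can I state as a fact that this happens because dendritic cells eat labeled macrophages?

I should offer engulfment only as a possibility. The transient signal does occur in this model, while monocytes and granulocytes remain essentially negative, but labeled or autofluorescent macrophages straying into the gate could also produce it. Losing it under stricter CD64 and MerTK gating would point to spillover, and seeing it without dye would point to autofluorescence.

The analysis is the same whatever the cause. I will leave the mechanism open, measure the signal against challenge-week saline and dye-free controls, remove dendritic cells by markers, and refer each macrophage compartment to its own baseline.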